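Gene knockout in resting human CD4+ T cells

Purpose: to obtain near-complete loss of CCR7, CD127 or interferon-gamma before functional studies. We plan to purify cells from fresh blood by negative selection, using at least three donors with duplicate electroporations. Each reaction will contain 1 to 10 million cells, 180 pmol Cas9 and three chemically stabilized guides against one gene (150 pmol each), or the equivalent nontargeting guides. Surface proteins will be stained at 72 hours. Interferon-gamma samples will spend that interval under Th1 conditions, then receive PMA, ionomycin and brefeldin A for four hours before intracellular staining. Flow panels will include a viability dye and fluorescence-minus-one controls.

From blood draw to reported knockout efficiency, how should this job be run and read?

Purify the cells promptly and keep them unstimulated until electroporation. Precomplex Cas9 with the guides for roughly 10 to 20 minutes, electroporate matched cell numbers, and recover in warm medium. Omit IL-7 from CD127 cultures, since it downregulates its receptor. At 72 hours, stain surface proteins, or restimulate, fix and stain for interferon-gamma. Gate on live CD4+ singlets, using the fluorescence-minus-one controls to set thresholds.

A three-guide load could kill cells or weaken their response, lowering interferon-gamma without editing. To inflate the knockout figure, however, that effect would have to be greater in the targeted sample. The nontargeting cells receive the same Cas9, total RNA and pulse, so toxicity from the load is shared, and dead cells are excluded from both. Loss relative to that control can therefore be read as knockout.

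Calculate efficiency as 100 × (1 − targeted percentage positive/nontargeting percentage positive). Average duplicates within each donor, then report each gene's mean and range across donors, with viability. Values of roughly 90% or more represent near-complete loss.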